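When is one signal really one thing? I have been reading that purified gene delivery particles can look several times too large by light scattering. They travel in clusters, probably because their surface sugars stick together once purification removes serum proteins, and each cluster is sized as an individual.

At overexcitable fly synapses, a spontaneous electrical blip is taken for one vesicle of transmitter, although it probably represents several. Dividing a stimulated response by this inflated unit gives too few vesicles. Both measurements mistake a group for a large individual.

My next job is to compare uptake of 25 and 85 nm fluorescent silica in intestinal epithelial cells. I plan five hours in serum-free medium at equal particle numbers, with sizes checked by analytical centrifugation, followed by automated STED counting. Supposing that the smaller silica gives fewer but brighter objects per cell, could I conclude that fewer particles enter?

I would be treating every object as a particle without having seen what it contains. Whenever units bunch below the resolving power of a method, number falls and signal per object rises. My bright spot could be the oversized blip, with particles for vesicles, and my medium lacks protein just as the purified preparation does. So I could not conclude that uptake was lower. The match has one gap, though: the delivery particles cluster in suspension, whereas mine might pass every test in a tube.

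On lung epithelial cells, serum-free silica can look dispersed by scattering and centrifugation yet build micrometre-sized agglomerates that saturate STED detectors and defeat segmentation. For intestinal cells this is a suspicion to test. I will prepare both sizes freshly in 10% serum, near 9 × 10¹⁰ particles/mL, and report objects, since small groups can still share a spot. Before counting, I will image exposed pilot cells, which should show discrete spots without surface clumps.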